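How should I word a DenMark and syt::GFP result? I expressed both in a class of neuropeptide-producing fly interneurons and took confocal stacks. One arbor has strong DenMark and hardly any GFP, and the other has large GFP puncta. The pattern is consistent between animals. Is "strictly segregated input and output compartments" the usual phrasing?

Images like yours arise because each reporter accumulates in particular membranes. DenMark favors somatodendritic membrane, while syt::GFP in a peptidergic neuron can end up chiefly where dense-core vesicles are stored. Clear vesicles holding a classical transmitter often sit elsewhere. A true dendrite and a branch with both inputs and small output synapses can thus look identical, in every animal. Large puncta on the other arbor cannot separate these possibilities, because they may represent only the peptide pool.

Before claiming segregation, repeat the labeling with nsyb::GFP and an antibody against your peptide, tracing single cells with a membrane marker. Punctate nsyb::GFP on the DenMark arbor, without peptide, points to mixed input and synaptic output. Verify that in serial immunogold sections by finding clear vesicle clusters or a dense bar across from a postsynaptic thickening. If neither vesicle reporter labels the arbor, calling it input is fair.

Evidence for the bias comes from a single cell class, so yours may well be polarized. For now, write "DenMark-rich arbor whose synaptic output remains unresolved."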